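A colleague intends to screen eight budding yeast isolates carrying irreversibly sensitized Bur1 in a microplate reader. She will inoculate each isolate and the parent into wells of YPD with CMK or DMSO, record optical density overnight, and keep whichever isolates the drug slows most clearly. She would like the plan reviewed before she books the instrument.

This screen could discard good isolates. CMK inhibition fades in liquid within about one cell cycle, and bench experience is that sensitized Bur1 cells keep growing there. On agar, the drug stops them for days.

She should spot threefold dilutions of isolates and parent on YPD containing 10 µM CMK, alongside a DMSO plate. Any phosphorylation samples belong at 15 minutes after 20 µM CMK. Because outcomes vary among labs, she should compare her wells with the spots, then keep the isolates that whichever assay works separates from the parent.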